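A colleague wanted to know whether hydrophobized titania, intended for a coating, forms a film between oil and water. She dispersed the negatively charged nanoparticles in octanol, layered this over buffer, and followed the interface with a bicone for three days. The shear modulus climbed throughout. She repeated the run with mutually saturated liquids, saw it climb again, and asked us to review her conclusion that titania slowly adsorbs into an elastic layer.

The repeat does not establish adsorption. Oil/water interfaces are usually negative and can repel negative particles. However, water dissolved in octanol can make those particles aggregate and sink, and a bicone registers the growing sediment as a stiffening film. Presaturation supplies that water from the outset, so it may make matters worse.

She should first stand dispersions in dry, partly wet and saturated octanol, and in dry octanol over buffer, for three days. The vessels must match her cell's material and oil depth. She should follow haze and supernatant concentration in each. This behavior is inferred from one silica system, so titania needs its own test. If water promotes settling, she should start with dried oil and interpret only the period before appreciable deposition.

She also needs pendant drop tensions at several pH values against a particle-free blank, ideally with positive particles as a control. A decrease supports adsorption once impurities are excluded. Unchanged tension, haze and no plateau together warrant reporting probable sedimentation, although sparse adsorption remains possible.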